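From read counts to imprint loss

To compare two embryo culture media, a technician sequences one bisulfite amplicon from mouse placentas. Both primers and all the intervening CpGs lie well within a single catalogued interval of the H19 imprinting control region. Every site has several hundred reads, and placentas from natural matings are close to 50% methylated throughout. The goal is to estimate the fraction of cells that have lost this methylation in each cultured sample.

Catalogue boundaries hide signal when measured imprinted CpGs fall in gaps or flanks, which calls for merging or extending intervals. Here every sequenced CpG lies inside one interval, so overlap discards nothing and the usual average applies.

A normal cell contributes one methylated and one unmethylated copy, while a cell lacking the imprint contributes two unmethylated copies. With affected fraction f, expected percent methylation is M = 50(1 − f). Calculate 100 × methylated reads / total reads per site, average these to obtain M, and compare f = 1 − M/50 between media.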